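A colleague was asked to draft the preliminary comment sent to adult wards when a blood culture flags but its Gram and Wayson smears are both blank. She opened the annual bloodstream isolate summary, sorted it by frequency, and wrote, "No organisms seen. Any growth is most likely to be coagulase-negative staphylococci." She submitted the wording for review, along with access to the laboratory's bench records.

This comment could falsely reassure clinicians. The annual summary mostly describes organisms that were visible, and differences in visibility can overturn its ranking. Among isolates missed twice, provisionally expect few coagulase-negative staphylococci and roughly half yeasts, largely Candida albicans. Laboratories may differ, so she should tabulate each group's isolates as seen on initial Gram, rescued by Wayson, or missed by both. She should then calculate each group's miss rate at each step and its share of the final column. Meanwhile, the comment should read, "Negative smears do not exclude candidemia. Subculture is pending."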